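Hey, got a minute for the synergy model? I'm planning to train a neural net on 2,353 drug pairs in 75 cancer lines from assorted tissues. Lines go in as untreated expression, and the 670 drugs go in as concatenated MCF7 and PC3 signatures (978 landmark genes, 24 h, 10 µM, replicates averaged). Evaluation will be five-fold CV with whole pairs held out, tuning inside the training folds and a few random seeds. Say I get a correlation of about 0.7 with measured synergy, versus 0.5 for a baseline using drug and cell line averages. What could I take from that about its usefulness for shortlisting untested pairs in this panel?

Each drug's biology is first reduced to its effects on 978 genes in two cell lines at one dose and time. This leaves behind targets absent from MCF7 and PC3, slow responses and some dose dependence, so other reference lines might give different accuracy. However, those losses are already reflected in the 0.7. They would undermine shortlisting only if the candidates were represented much worse than the evaluated pairs, which is unlikely when they use the same drugs and signatures. Whether both references are necessary matters mainly for extending the method.

The signatures then meet the synergy labels in training, where the network could simply learn which drugs and lines tend to score highly. The baseline captures those tendencies, and holding out whole pairs, with both orders together, prevents recall of a pair from another line. Squaring the correlations gives roughly 49% of variance against 25%, a substantial gain beyond simple averages. Some may reflect individual drugs behaving differently in particular lines, but that also helps in choosing experiments.

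Finally, only measured pairs reach the score. These are about 1% of the roughly 224,000 possible combinations, averaging seven partners per drug, and were probably not chosen randomly. Accuracy could fall appreciably for rarely tested drugs or unfamiliar pairings of drug classes. For candidates resembling the measured set, losing the whole advantage is unlikely.

The result would therefore support using the model to shortlist untested pairs within this panel. As a rough illustration assuming normally distributed scores, its top tenth of predictions would average 1.2 standard deviations above mean synergy, against 0.9 for the baseline. Ranking within a single line may be less accurate than the pooled figure suggests, and the existing held-out predictions can supply that hit rate. The shortlist should be usefully enriched for synergy, with individual picks still needing experimental confirmation.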